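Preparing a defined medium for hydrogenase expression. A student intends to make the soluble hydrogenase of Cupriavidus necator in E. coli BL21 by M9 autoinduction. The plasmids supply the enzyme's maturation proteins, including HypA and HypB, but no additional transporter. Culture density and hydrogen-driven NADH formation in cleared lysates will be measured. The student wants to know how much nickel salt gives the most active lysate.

A generous supplement seems prudent for a nickel enzyme, yet this system is satisfied by 1 µM NiCl2, with or without an added permease. At 25–100 µM, activity stays level or falls.

The requirement is not the same in all laboratories. The regulatory hydrogenase of the same species, induced with IPTG in mineral medium, gains activity up to 100 µM, although that pattern is sparsely replicated. Enzyme, medium and induction all differ, so the cause is unresolved, and each system should be checked directly.

Prepare three cultures at each of 0, 1, 25, 100 and 500 µM NiCl2, holding everything else constant. Plot final optical density and activity per milligram of lysate protein against dose. The 1 µM point is essential, since a series that jumps from zero to 25 µM can conceal an early maximum.

For more activity, co-express the permease HoxN1 and repeat the series. It doubles or triples activity at 1 µM, which extra nickel cannot do.

Adopt 1 µM if the curve peaks or plateaus there. Otherwise adopt the lowest fully effective dose that permits acceptable growth.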